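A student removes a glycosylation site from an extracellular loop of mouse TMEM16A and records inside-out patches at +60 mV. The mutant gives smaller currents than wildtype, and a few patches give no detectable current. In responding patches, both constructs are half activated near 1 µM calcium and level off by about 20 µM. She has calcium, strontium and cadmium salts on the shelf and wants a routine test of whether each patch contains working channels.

Question 1. When would high calcium be a misleading test, and is this such a case?

Answer. It misleads when a mutation damages the calcium-binding site so badly that working channels stay closed even in millimolar calcium. Potency on wildtype is then a poor guide, and the control should be whichever activator the mutation affects least. For TMEM16A site mutants, that is generally millimolar cadmium. This student's mutant, however, has the same half-activating concentration as wildtype and reaches a clear plateau. Its calcium sensitivity is preserved, so saturating calcium is the right control. Cadmium would add nothing useful.

Question 2. How should she carry out the test?

Answer. She should excise each patch into calcium-free solution containing EGTA and record the baseline at +60 mV. She should then promptly apply about 100 µM free calcium, which is comfortably on the plateau, and measure the current before it runs down. Next she should return to calcium-free solution, confirm that the current reverses, and subtract the baseline from the response. Untransfected patches should go through the same steps to reveal any background current. Whenever she collects a full concentration series, she should apply saturating calcium before and after it to track rundown. She can then fit I = Imax/[1 + (EC50/c)^h], where c is free calcium and h is the Hill coefficient.

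Question 3. What can she conclude from the small or missing currents?

Answer. A reversible current that untransfected patches lack shows that working channels are present. A smaller plateau could reflect fewer channels, a lower conductance or a lower maximal open probability, and surface labeling would help to test the first possibility. A silent patch has no detectable working channels, provided that it has not sealed into a vesicle and the solution reached it. Her curves give no reason to suspect channels that need a different ion.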